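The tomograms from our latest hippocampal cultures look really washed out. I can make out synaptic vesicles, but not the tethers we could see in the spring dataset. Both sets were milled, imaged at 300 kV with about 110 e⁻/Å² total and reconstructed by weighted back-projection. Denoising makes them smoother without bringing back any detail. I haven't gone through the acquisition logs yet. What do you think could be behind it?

My best bet is that the new lamellae are thicker. Extra inelastic scattering buries fine features such as tethers while leaving vesicle membranes visible, and denoising cannot recover that signal.

Measure the thickness in XZ slices of five tomograms from each dataset, then compare the logs for defocus, slit width, pixel size and any phase plate use. That should separate these possibilities, listed likeliest first:

- If the new lamellae are much thicker, especially above 200 to 250 nm, aim for 120 to 180 nm next time. Polish at 30 to 50 pA, finishing them all at the end of the session to limit ice buildup.
- If thickness matches, you may have been closer to focus. Fit the CTF near zero tilt, since actual and requested defocus can differ by microns. Return to the spring value, or try 4 to 5 µm underfocus. A phase plate used only in spring would also explain it.
- If the energy filter slit was out, wider or off centre, contrast will suffer. Use 10 to 20 eV and recentre the zero-loss peak every few series.
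- If the raw tilts look equally good, suspect processing. Compare alignment residuals, and run one spring series through your current pipeline. If its tethers disappear, check binning, dose weighting and filtering.

To salvage this dataset, take the thinnest synapses, discard dark or poorly aligned tilts and reconstruct with dose weighting at roughly 1 to 1.5 nm per voxel. Try deconvolution or a SIRT-like filter, since plain weighted back-projection often looks flat. If tethers remain invisible, keep these tomograms for vesicle sizes and distributions, but leave them out of tether counts.

At the next session, collect one series on your thinnest lamella with the spring settings and reconstruct it before queuing the rest. Include a spring lamella if any survive in good condition, as it will help distinguish the sample from the microscope.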